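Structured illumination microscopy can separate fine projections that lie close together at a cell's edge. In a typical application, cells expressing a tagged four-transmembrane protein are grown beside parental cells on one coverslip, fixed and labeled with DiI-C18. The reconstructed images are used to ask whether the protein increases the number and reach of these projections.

Better resolution cannot recover unlabeled membrane. Even on one coverslip, DiI may underfill induced tubules and selectively understate their abundance and reach. Measure the fusion tag, and replace parental cells with cells carrying that tag on a non-tubulating surface membrane protein, keeping the populations identifiable. Alternatively, use red fusions with NBD-C6-sphingomyelin for better tip labeling. This dye behavior is known for only one protein, so verify it against the tag.

Fixative can also erase or truncate projections. Record their number and length by tag in both populations before and after fixation, and use live imaging if either decreases.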